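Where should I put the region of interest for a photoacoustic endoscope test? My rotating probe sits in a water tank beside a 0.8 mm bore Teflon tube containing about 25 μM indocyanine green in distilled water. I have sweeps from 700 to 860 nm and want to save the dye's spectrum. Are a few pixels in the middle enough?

No. ICG in water adsorbs onto Teflon (PTFE) and probably aggregates, evening out its bands and shifting them redward by roughly 20 nm, though that size is poorly established. Central pixels hide the telltale ring.

Rescan alongside water and absorbance-matched copper and nickel sulfate in identical tubing, and view the cross-sections. A ring unique to ICG suggests adsorption, whereas rings in every absorber suggest bandwidth or reconstruction. Average whole tubes, subtract background and multiply by copper's absorbance-to-signal ratio. If nickel recovers its cuvette shape but ICG doesn't, don't save that curve as free dye.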